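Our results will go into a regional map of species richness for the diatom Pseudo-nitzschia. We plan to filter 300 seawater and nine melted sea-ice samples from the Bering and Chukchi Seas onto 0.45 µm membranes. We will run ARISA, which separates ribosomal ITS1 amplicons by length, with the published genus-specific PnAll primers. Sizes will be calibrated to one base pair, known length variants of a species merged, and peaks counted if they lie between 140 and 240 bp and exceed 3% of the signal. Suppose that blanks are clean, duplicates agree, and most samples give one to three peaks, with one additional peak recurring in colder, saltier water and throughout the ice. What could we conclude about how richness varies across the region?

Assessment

Counting peaks as species requires that each peak belong to Pseudo-nitzschia and represent one species. Clean blanks and matching duplicates make contamination and random amplification unlikely, while fine sizing and merging known variants deal with much of the double counting. The membranes will readily retain these diatoms, so I see no problem with capture.

The 3% threshold will hide rare species, and species sharing an amplicon length will be counted once. Those are ordinary limits of ARISA, making this a count of dominant types. They would not readily explain a particular extra peak that keeps returning in one habitat.

Primer specificity matters more. The PnAll primers were developed for temperate northeast Pacific waters, and being genus-specific there depends partly on which relatives are present. Fragilariopsis is very closely related to Pseudo-nitzschia and is abundant in polar water and sea ice. Close relatives can share ribosomal priming sites, and PCR tolerates some mismatches, especially when the competing template is plentiful. Its product could fall between 140 and 240 bp, where length alone would not distinguish it. Such a peak would replicate perfectly and leave the blanks clean.

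The distribution fits that possibility, since the peak occurs throughout the ice and in cold, salty water of the kind left by winter freezing. It could also fit a cold-adapted Pseudo-nitzschia such as P. obtusa, so habitat cannot settle its identity. With only one to three peaks in most samples, one false addition raises richness by a third to double. Because it tracks water mass, the error would draw a convincing geographical gradient.

We could conclude that amplicon composition varies with habitat, but not yet that Pseudo-nitzschia is richer in cold water or ice. I consider amplification of another genus, most likely Fragilariopsis, a serious risk, though unproven. I would sequence the extra product from several ice and cold-water samples, and leave it out of the mapped counts until it is identified as a distinct Pseudo-nitzschia.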